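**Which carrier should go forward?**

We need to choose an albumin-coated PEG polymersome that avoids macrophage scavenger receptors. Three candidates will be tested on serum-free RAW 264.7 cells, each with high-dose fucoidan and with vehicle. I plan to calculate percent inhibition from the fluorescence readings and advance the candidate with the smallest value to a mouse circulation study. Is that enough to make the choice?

**Best answer**

No, because a small value need not mean that a carrier avoids those receptors. High-dose fucoidan raises uptake of bare PEG-b-PPS polymersomes in these cells without serum, for reasons still unknown. If coated carriers get that lift too, it might disguise inhibition, though this is unconfirmed. If your polymer or fucoidan preparation differs, the following control will show whether the rise occurs.

Test each candidate both bare and coated, each with vehicle and the same fucoidan dose, on washed, serum-free cells. Subtract cell-only background from the medians, and check viability and surface SR-A1.

Where bare uptake increases, a decrease in coated uptake supports a coating-dependent, fucoidan-sensitive route. Flat or increased coated uptake leaves the question unanswered, yet your ranking would put that candidate first. Where bare uptake is steady, read inhibition normally. Where it decreases, the coating alone cannot be blamed.

Hold the ranking until you have the bare results, and try knockdown or a blocking antibody on any unresolved candidate before advancing it as one that avoids a receptor.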